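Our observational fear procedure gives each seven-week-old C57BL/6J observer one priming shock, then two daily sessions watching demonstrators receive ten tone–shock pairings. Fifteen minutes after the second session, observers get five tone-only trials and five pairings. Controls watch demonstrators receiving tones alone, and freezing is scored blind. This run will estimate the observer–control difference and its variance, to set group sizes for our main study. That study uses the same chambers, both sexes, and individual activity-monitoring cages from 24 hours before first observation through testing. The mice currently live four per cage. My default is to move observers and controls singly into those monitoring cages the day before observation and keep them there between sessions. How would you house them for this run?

The run must yield a difference and a variance that carry over to the main study. This requires the mice to experience the same conditions, including any that weaken the effect or add noise.

The obvious concern is that single housing is stressful and could alter social responsiveness or baseline freezing. Moving mice the day before observation also adds the novelty of a new cage. However, the main study imposes the same move at the same time, so any such influence is part of the effect to be estimated. Keeping mice in fours might give a larger or cleaner difference, but group sizes based on it could leave the main study underpowered.

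The next question is whether the default matches in substance as well as in name. It uses the actual monitoring cages and the same chambers, begins the day before observation, and continues between sessions. Testing follows the second session by only fifteen minutes, so no further housing period is left unmatched. A longer acclimation would introduce a different duration of isolation and break that correspondence.

Housing could also bias the comparison if it differed between groups, but observers and controls are moved alike. Separation additionally prevents observers from transmitting stress to control cagemates between sessions. Isolation might raise freezing in both groups enough to compress the difference, but that would be expected in the main study too, and is precisely what this run should reveal.

None of these concerns favours another arrangement. Observers and controls should therefore be housed singly in the monitoring cages from 24 hours before first observation through testing, as planned.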